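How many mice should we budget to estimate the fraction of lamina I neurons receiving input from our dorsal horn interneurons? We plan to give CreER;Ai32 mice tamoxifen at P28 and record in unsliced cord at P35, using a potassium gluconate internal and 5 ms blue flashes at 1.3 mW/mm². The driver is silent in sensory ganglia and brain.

Best answer: Stray activation of afferents is the usual worry, but your driver excludes that. I'd look instead at how soon you use a protein after switching on its gene. Such a product can be visible well before there is enough to do its job.

Your opsin gets seven days. Expect small depolarizations without spikes, probably because it is still accumulating. Connected targets would be scored as unconnected, and more mice would only tighten the error bars around an underestimate.

Induced Ai32 needs about three weeks to become functional, judging from one dorsal horn line, so move tamoxifen to P14 and keep your recording age. In a pilot, patch labelled cells and measure spike probability from rest at 0.1, 2 and 10 Hz under your mapping light, since even constitutively expressing populations differ in what they follow. Once they fire reliably, map with ten pulses at 0.1 Hz, and calculate animal numbers from the variation between those mice.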